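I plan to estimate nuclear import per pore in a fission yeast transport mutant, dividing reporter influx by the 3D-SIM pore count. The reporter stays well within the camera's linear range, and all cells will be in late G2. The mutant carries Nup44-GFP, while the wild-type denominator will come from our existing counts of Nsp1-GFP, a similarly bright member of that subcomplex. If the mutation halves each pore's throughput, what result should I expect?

Saturation is the usual worry in an import assay, but your reporter's range rules it out. Look instead at the denominators, which tally the same assembly by way of different subunits. A tally of that kind can shift with the subunit that carries the label, and anything divided by it inherits the shift in reverse.

You therefore can't count on getting one half. If Nup44-GFP yields fewer spots than Nsp1-GFP would in the same nuclei, the mutant's influx gets shared among too few pores, and its defect looks milder than it is. If it yields more, you'll exaggerate the defect. The two might agree well, but nothing you've described tells us so.

In fission yeast, different tagged nucleoporins give reproducibly different 3D-SIM counts. The reason is unresolved, and neither similar brightness nor a shared subcomplex lets you borrow one marker's number for another.

Establish a wild-type Nup44-GFP baseline over independent replicates, with the old Nsp1-GFP strain alongside to measure any offset. Then include the Nup44-GFP wild type in every import experiment, keeping to late G2 and to fixed detection settings. Express the mutant's influx and pore count as fractions of that day's control means, and divide the first fraction by the second. That is the figure to compare with your predicted half.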